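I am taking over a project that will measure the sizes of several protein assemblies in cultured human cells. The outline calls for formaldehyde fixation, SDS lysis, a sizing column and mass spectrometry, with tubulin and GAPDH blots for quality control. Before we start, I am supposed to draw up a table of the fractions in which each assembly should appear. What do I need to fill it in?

Neither quality-control protein belongs to an assembly we want to measure. That matters, because both look right in U2OS cells after 30 minutes in 6% formaldehyde, while 28S mitoribosome proteins and most Complex I proteins travel through the SDS column as single chains. Plenty of other complexes hold, so I need an answer for each target in our cells.

I'll use the markers just to tune fixation, starting from those conditions and aiming for tubulin mostly beyond dimers and GAPDH mostly no bigger than tetramers. Then comes the deciding blot, with one subunit per target, fixed beside unfixed, and crosslinks unreversed. I want to see the fixed signal climb to high mass. To catch material lost in cleanup, I'll also compare aliquots from before and after spinning and filtering, heated at 95 °C for 30 minutes.

If the 28S subunit is among our targets, it gets native extraction and a native column. I'll start there with any other soluble target that stays monomeric. Only confirmed survivors will get an SDS fraction predicted from their assembled mass.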